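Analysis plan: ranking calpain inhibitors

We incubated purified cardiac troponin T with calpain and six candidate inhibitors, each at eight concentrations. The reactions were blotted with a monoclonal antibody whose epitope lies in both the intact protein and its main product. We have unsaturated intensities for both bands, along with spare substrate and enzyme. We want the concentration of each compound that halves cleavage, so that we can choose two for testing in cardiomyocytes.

The usual first move is to fit inhibition curves to product signal divided by total signal. That assumes equal signal per molecule, but an antibody can detect two forms very differently even when both retain its entire epitope. Such a bias would distort the curves and shift their midpoints, despite linear imaging and equal loading. Evidence for the effect is qualitative and comes from one protein, so we will measure it for ours before fitting.

1. We will digest substrate with tenfold steps of calpain, confirm the bands by mass spectrometry, and run matched dilutions for Coomassie staining and blotting.
2. Within both linear ranges, we will estimate each form's relative molar amount as n = C/M, where C is stain intensity and M is sequence-calculated mass. Its response factor is r = W/n, where W is blot intensity at the same load. Differences in dye binding make this approximate.
3. We will divide each experimental intensity I by its own factor and fit the curves to the product's percentage, 100 × (I/r)/Σ(I/r).

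The correction must reproduce the stained composition of a separate digest. If the factors agree within error, raw fractions will suffice. A missing product band will be reported as below its measured detection limit.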